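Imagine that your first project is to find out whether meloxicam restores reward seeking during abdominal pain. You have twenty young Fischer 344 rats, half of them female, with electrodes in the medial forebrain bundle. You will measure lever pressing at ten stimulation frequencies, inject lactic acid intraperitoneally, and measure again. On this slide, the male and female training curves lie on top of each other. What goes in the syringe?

You probably want the same solution for everyone. But at 1 ml/kg, a female needs only about 1.8% to lose as much maximal rate as a male does at 5.4%. Nothing on that slide would warn you.

Choose 1.8% throughout, and meloxicam has an easier job in males, so you may announce a false sex difference. Choose 5.4%, and a single injection may all but stop your females pressing. Two weeks later, they may still not be back to normal. Keep that concentration away from them.

Instead, take a few rats of each sex, start low, and step upward until you find a similar, partial fall in maximal rate. Watch the plateau, because a female's curve can drop without moving sideways. Before each new test, compare the rat with its original baseline and wait until it has recovered. Then assess meloxicam within each sex, stating the acid strength.

These numbers have a narrow basis, particularly the recovery time, and other groups' findings are mixed. Use your pilot to see whether they apply to your rats.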